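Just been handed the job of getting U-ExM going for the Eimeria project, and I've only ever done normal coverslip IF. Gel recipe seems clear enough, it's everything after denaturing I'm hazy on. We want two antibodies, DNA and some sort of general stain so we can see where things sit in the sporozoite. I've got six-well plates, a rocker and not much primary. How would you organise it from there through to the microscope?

I would stain small pieces of gel with antibodies first, then NHS ester as the general protein stain, and expand fully just before imaging. Allow two days.

1. Wash the denatured gel in a large dish of water, three times for 30 minutes. Divide its diameter by the coverslip's to get the expansion factor, usually 4 to 4.5.
2. Shrink it in PBS, twice for 15 minutes, and cut pieces about 1 cm across. Freeze spares at −20 °C after soaking in 50% glycerol.
3. Block for 30 minutes in PBS with 2% BSA.
4. Add both primaries, from different host species, in blocking buffer at two to five times your IF concentration. Use 200 to 300 µL in a small sealed bag or 2 mL tube to save antibody. Rock overnight at room temperature, or for three hours at 37 °C.
5. Wash three times for 10 minutes in PBS with 0.1% Tween 20, using your six-well plates.
6. Add 488 and 647 secondaries at 1:500 with Hoechst at 2 to 5 µg/mL in PBS for 2.5 hours at 37 °C, or overnight at room temperature. Keep them dark and wash as before.
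7. Add Atto 565 NHS ester at 10 µg/mL, freshly diluted in plain PBS, for 90 minutes, then wash. Avoid Tris and glycine, which consume the ester, and leave out BSA, which can change the pattern.
8. Expand in three 30-minute changes of water.
9. Blot gently and mount cell side down on a poly-lysine-coated glass-bottom dish to prevent drift. Cover it to stop drying.
10. Find parasites in the NHS channel, then image channels sequentially, ideally with a 63× water objective. Oil works close to the glass.

If you cannot find any cells, flip the gel, as they lie against one face. Test each antibody on a spare piece and include a no-primary control, because some IF antibodies fail after denaturation. Ones that work on westerns are good bets.

Plain PBS shows dense organelles such as rhoptries, which make good landmarks. If you later need clearer boundaries, DyLight 488 NHS ester diluted in 3% BSA/PBS outlines cells and nuclei in Plasmodium blood stages. It may not carry over to Eimeria, so compare both diluents on spare pieces without the 488 secondary.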